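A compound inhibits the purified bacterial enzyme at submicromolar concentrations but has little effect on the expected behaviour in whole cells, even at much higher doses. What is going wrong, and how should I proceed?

Most likely too little compound reaches the enzyme, because it enters poorly or is pumped out, especially in a Gram-negative organism. The other main possibilities are that inhibition is weaker under cellular conditions, that the enzyme doesn't control the behaviour, or that the biochemical potency is an artefact.

The most informative experiment is to compare untreated cells, treated cells and a deletion mutant, measuring both the behaviour and the enzyme's substrate or product. Use a knockdown if the gene is essential. If the mutant has the phenotype but the compound leaves the metabolite unchanged, you aren't engaging the target. If the metabolite shifts only partway, you may need nearly complete inhibition, which a graded knockdown can establish.

If the mutant behaves normally, more potency against that enzyme alone won't help, so look for a redundant enzyme or conditions where the pathway matters before changing target. Search the genome for paralogues by protein similarity even if the product has fallen, because a copy that makes little of it may control the behaviour and escape your compound. Evidence for this is mixed across bacteria, so check by testing each paralogue's mutant, and your compound against each purified enzyme.

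To test access, repeat the dose response in an efflux-deficient strain, such as a tolC mutant of E. coli, and separately with a subinhibitory dose of polymyxin B nonapeptide for Gram-negatives. A large gain in potency tells you which barrier to address. Measure compound in the medium and cell pellet by LC-MS as well, which can reveal precipitation, degradation or poor accumulation. Try defined medium too, since rich media can bind compound or supply the missing product.

Alongside this, repeat the enzyme assay at physiological substrate concentrations, because a competitive inhibitor can lose most of its potency against millimolar ATP or another abundant metabolite. Use fresh, purity-checked compound, add 0.01% Triton X-100 to expose aggregation, and confirm with a different readout.

If the target holds up and access is the problem, rank analogues by cellular accumulation as well as IC50. Failing that, screen for new scaffolds directly in cells. In either case, add compound at inoculation, since blocking an enzyme may not reverse an established behaviour, and track growth so that toxicity isn't mistaken for success.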